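Anyone staining brain sections would take a blank nerve terminal to mean no alpha-synuclein. From my reading, that's unsafe once the protein aggregates. An antibody aimed beside the aggregate core can miss terminals that another, aimed at the protein's far end, still detects. Burial of the site is possible, though unproven.

The receptor Siglec-1 is a firmer case. It binds sugars on its own cell, and stripping them brightens one antibody's staining while hardly affecting a second's. In both examples, a change in the target's state may be passing for a change in quantity, and it takes two probes to notice.

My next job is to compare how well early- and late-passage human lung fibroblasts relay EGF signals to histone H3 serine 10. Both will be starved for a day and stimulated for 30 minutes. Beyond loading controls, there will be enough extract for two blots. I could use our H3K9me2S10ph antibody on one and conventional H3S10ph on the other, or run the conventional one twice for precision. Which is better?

Duplicates would give me the same view of the same site, and whatever is hidden once will be hidden again. My equivalent of the sugars is dimethylation at lysine 9, which prevents many S10ph antibodies from binding. Both passages could look unresponsive, and I'd lose any real difference. I have no simple stripping step, so the second view must come from an antibody that wants the methyl groups there.

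I'll take the first option. In starved fibroblasts, the EGF increase can show up exclusively on dimethylated tails, though published experience is mixed and I need to check ours. First I'll confirm on unmodified, singly and doubly modified peptides that the dual-mark antibody binds only its target. I'll match cell cycle profiles, since mitotic cells would inflate that signal. Then I'll report both marks separately, each against its own passage's vehicle control.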